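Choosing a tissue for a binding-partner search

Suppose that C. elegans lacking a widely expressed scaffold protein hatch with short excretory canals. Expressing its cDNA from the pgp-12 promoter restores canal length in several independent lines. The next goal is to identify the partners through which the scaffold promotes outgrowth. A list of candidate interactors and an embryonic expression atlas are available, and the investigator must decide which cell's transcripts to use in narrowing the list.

The usual choice is the excretory cell, on the strength of the rescue. However, pgp-12 reporters, like glt-3 reporters, are also expressed in other embryonic tissues, and outgrowth begins before hatching. If the scaffold works in a neighbor, this filter could discard its real partners. Additional lines or single-copy insertions cannot settle the matter, because they share the promoter. Establish the site of action first.

1. Define when the scaffold is needed. For a hatching defect, this window lies in the embryo.
2. Image a reporter for the exact promoter fragment in whole embryos throughout that window, preferably at matching copy number. This is the most important check. The evidence for extra expression is qualitative, and how often it causes misleading rescue is unknown.
3. If other cells are labeled, switch to the 785 bp upstream of the T28H11.8 start codon. Its expression has been detected only in the excretory cell, from the threefold stage onward.
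4. Check onset against the reporter and single-cell RNA data. This driver starts hours after the cell is born and may miss lumen initiation, making failed rescue or residual lumen after depletion ambiguous.
5. Repeat the rescue to test sufficiency. To test necessity, tag the endogenous scaffold with ZF1 and express ZIF-1 from the validated driver, which removes maternal protein too.
6. Confirm that tagged animals without the driver hatch as well as untagged animals and have normal canals. Endogenous ZIF-1 destroys tagged proteins in early somatic cells, so use the viable zif-1(gk117) background if the scaffold is needed then.
7. Verify that the protein vanishes from the excretory cell but remains in neighbors, and that driver-only canals are normal. Place the tagged allele over a null, where a stronger defect suggests incomplete depletion.

Filter by excretory cell transcripts once these tests support autonomy. Until then, retain candidates from other tissues.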